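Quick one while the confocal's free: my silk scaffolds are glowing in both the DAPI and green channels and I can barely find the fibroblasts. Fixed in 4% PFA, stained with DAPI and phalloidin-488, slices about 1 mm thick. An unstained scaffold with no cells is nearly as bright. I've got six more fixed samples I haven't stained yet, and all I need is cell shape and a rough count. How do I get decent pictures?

Move to far-red, because silk autofluoresces strongly in blue and green and also takes up DAPI. Stain one spare with phalloidin-647: permeabilise in 0.1% Triton for 15 minutes, block in 1% BSA for 30, stain at the supplier's dilution for two hours, and wash thoroughly. That should give shape and a rough count, unless the cells are confluent. Check it before staining the other five.

Excite at 633 or 640 nm, setting the background with your blank scaffold. Take stacks through the outer 50–100 µm, keeping blue to show the silk.

While you have the confocal, try a 1 Airy unit pinhole and a narrow 505–530 nm window, viewing single planes. If it has spectral detection, unmixing against the blank may rescue today's samples.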